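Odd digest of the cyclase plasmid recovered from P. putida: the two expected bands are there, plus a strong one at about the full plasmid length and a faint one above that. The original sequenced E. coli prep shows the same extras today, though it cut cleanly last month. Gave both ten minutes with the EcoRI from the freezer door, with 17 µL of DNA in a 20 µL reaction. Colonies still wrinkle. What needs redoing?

Just redo the digest. The extras look like partial digestion: singly cut plasmid at full length, with nicked circles above. Your sequenced prep does the same, which points to the reaction.

- The likeliest cause is too much DNA solution for a short digest, with carried-over salts inhibiting the enzyme. Use about 300 ng, ideally in 5 µL or less, with 2 µL of 10× buffer and 1 µL EcoRI in 20 µL, for an hour at 37°C.
- The EcoRI may also have weakened in the freezer door. Run both preps with a fresh tube in parallel, and discard the old one if only the fresh enzyme cuts completely.

Include uncut lanes. If the extras survive fresh enzyme, column-purify the DNA and use new buffer.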